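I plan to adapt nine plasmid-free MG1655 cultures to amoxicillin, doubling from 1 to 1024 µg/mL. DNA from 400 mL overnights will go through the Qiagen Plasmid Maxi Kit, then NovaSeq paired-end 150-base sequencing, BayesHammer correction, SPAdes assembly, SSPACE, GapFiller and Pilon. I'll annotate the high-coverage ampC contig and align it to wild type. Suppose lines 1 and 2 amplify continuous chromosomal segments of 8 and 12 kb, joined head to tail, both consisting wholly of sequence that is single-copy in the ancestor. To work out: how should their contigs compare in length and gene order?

We're comparing a tandem array with a single-copy reference, so let's ask what the assembler does with the extra copies. Short read pairs can't distinguish identical 8 or 12 kb units, so these collapse into one, and copy number appears as depth. Different copy numbers therefore won't distort the length comparison. Neither unit contains an ancestral repeat that would break it internally or link it elsewhere.

The amplified lines also have a head-to-tail junction that wild type lacks. This makes a loop in the assembly graph. We'd usually get breaks at the unit's boundaries, but if the much thinner flanking connections are pruned, the loop can open elsewhere and rotate the sequence.

Could the plasmid kit skew things? It discards most chromosomal DNA, but sheared fragments carry over, and 400 mL should supply enough for a library. Any excised circles would be enriched, biasing depth as a measure of copy number, but they'd contain the same unit.

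So we expect contigs of about 8 and 12 kb, with line 2 roughly 4 kb longer. Each should contain ampC once, with its neighbours in wild-type order and shared genes collinear. A reversed contig, or a rotated one aligning in two blocks, would reflect how the assembly was written out and wouldn't indicate further rearrangement.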